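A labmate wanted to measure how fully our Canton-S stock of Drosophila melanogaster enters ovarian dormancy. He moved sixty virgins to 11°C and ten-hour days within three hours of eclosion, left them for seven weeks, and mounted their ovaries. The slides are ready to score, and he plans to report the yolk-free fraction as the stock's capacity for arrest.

These slides will probably understate that capacity, because arrest weakens even in steady cold. Typically, yolk shows up in around half of females during the first fortnight, dwindles near week three, and is back in around half by weeks six to nine. He should label his result as a seven-week value and repeat with four vials of ten at each of weeks 0, 1, 2, 3, 4, 6 and 9. The date with the fewest females at stage 8 or beyond marks this stock's deepest arrest, which may not fall exactly at three weeks.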